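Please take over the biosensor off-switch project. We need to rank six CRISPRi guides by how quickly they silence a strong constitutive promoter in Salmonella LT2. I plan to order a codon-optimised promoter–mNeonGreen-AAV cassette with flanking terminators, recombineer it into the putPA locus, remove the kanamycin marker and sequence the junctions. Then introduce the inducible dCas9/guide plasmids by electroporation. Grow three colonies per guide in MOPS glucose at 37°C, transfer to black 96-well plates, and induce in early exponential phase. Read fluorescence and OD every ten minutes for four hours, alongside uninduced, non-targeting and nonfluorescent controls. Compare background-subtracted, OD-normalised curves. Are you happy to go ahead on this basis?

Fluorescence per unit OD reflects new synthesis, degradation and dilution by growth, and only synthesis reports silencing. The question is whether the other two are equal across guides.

They should be close, since all six strains share one reporter and the OD traces will expose any guide that slows growth. Equal losses help only if something remains to be measured, though. The tag removes protein before induction as well as after it, and a single cassette at putPA supplies far less than a plasmid would. What have we assumed about the starting signal? We are relying on a strong promoter and a bright protein to outrun AAV, which seems reasonable on paper but is untested in this construct.

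Reasoning goes no further, and the rest comes from a small amount of experimental data on these tags. AAV can leave a single-copy reporter in Salmonella completely dark despite a strong promoter, possibly because the small protein supply is destroyed before it matures. On mNeonGreen it behaves much like the fastest tag, LVA. Uninduced and silenced wells would then both sit at background, and no analysis could rank the guides. The milder ASV tag usually leaves a readable signal with a half-life of about an hour.

Build the cassette with ASV, and make an untagged control at the same locus. Not every lab sees the same behaviour, so compare both with nonfluorescent cells and follow decay for three hours after blocking translation. Once the tagged strain is clearly visible and fades, run the guide comparison as written.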